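**CC1 staining can mark neurons in acutely injured spinal cord**

One day after spinal cord contusion in mice, staining with the oligodendrocyte marker CC1 gives a signal in grey matter neurons near the lesion, enough to prevent identification of oligodendrocytes there. Treating every CC1-positive cell as an oligodendrocyte can therefore inflate counts or make a neuronal protein look induced in oligodendrocytes. Clean sham staining gives no warning, because the signal appears after injury.

The cause is unknown. Two untested explanations are that CC1 itself binds injured neurons, or that its anti-mouse secondary detects the animal's own IgG, which leaks into injured cord and could enter damaged cells.

Analyse grey and white matter separately. In acutely injured cord, limit oligodendrocyte claims based on CC1 alone to white matter, with a no-primary control on injured tissue. This approach is used in practice, but has not been compared with alternatives, and it leaves grey matter oligodendrocytes unassessed.

If you need injured grey matter, co-stain injured and sham sections with CC1 and a non-mouse antibody against the neuronal marker NeuN, at your own time point and distance. Injury can weaken NeuN, so also recognise neurons by their large bodies and pale nuclei. On adjacent sections, omit only CC1, keeping secondaries and exposure identical. If neurons are CC1-negative, small glia stain clearly and omission leaves the CC1 channel blank, use CC1 as usual. Otherwise, do not rely on CC1 alone.

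When neurons are positive, first try requiring the nuclear oligodendrocyte-lineage marker SOX10 alongside CC1, again using a non-mouse antibody. This needs another channel, but should exclude neurons under either explanation. SOX10 also marks precursors, so claim only lineage identity if signal persists without CC1. In that case, rule out autofluorescence, try blocking mouse IgG, and recheck.

The effect is established in female mice, 24 hours after moderate thoracic contusion, 0.5 to 1 mm rostral to the epicenter. Run the check before trusting injured grey matter under other conditions. CC1 remains appropriate in uninjured grey matter, and for counts weeks after injury in spared white matter, where neuronal cell bodies are nearly absent.

In injured grey matter, call a CC1-positive cell an oligodendrocyte only if your staining passes the check or independent markers confirm it. Otherwise, report its identity as unresolved and possibly neuronal.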